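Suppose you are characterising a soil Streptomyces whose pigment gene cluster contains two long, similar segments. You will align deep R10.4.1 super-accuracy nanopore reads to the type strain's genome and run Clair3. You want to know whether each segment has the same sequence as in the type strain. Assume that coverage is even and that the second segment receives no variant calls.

Question 1. Do good coverage and no calls establish that the second segment is identical?

They do not. In one long, variant-dense repeat pair in E. coli, Clair3 and most other callers overlook dozens of real SNPs despite deep, accurate reads. How often this happens elsewhere is unknown, but your answer depends on a repeat's sequence, so you should check it.

Question 2. Which reads can settle the matter, and how do you use them?

Reads that continue well into unique flanking DNA can be assigned to a particular segment. First compare base counts across both segments with nearby single-copy DNA, looking for excess mixture. Then count again using only primary alignments anchored in those flanks.

Question 3. What should you do with the result?

If plentiful anchored reads cover the entire segment and match the reference as consistently as single-copy reads do, report it as identical. If they show another allele, remain mixed or are too few, try Medaka with the matching basecaller model, since it recovers the E. coli SNPs, or assemble the segment with both flanks. Report it as unresolved until its sequence is settled.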